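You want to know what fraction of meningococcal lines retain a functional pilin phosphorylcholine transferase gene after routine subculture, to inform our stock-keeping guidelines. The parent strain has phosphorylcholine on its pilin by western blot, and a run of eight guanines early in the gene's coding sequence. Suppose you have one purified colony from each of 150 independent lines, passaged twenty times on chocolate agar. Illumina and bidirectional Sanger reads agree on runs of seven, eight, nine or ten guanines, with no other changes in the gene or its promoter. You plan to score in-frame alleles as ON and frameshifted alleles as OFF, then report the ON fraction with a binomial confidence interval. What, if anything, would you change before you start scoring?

The parent carries eight guanines and has phosphorylcholine on its pilin, which ties that tract length to a working gene. Seven removes one base, nine adds one and ten adds two, so all three shift the frame. Among the observed alleles, only eight would be scored ON.

Scoring by frame relies on the repeat lying within translated sequence and on restored frames giving a functional protein. The tract is in the coding sequence, so graded promoter effects are not the issue. There are no five or eleven guanine alleles whose altered protein I would have to judge, and every ON allele is identical to the parent's gene and promoter.

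Homopolymers can be miscalled, but these runs are short, and Illumina agrees with Sanger reads in both directions. Further sequencing would add little. An early frameshift could conceivably be bypassed by a downstream start, or by slippage during transcription or translation. Nothing given points to a usable alternative start, and occasional slippage would be expected to give only trace activity, so neither justifies changing the categories.

A line with an intact transferase could still lose the modification through changes in pilin or its expression. That would matter if the aim were to count modified pili, but the question concerns retention of a functional gene. Blotting all 150 lines would therefore answer a different question.

One colony cannot describe the mixture within its line. It does, however, provide one independent draw from each of 150 lines, which is what a binomial interval needs, provided colonies were picked without regard to appearance. Switching off and back on during passage is also harmless, because the endpoint is the state after twenty passages and no switching rate is being estimated.

I would go ahead without changing the scoring, counting eight guanines as ON and seven, nine and ten as OFF, with a 95% binomial interval that will be at most about eight percentage points either side. I would describe the result as the fraction of lines whose sampled colony is ON after twenty passages on chocolate agar. I am confident this suits the stock-keeping question.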